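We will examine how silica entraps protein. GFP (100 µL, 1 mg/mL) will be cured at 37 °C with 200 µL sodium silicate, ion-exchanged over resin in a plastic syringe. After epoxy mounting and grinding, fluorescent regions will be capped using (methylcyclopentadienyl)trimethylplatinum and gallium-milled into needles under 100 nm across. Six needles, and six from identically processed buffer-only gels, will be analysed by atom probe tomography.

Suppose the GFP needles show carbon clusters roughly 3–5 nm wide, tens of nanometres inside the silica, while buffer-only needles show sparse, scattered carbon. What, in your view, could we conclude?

The first question is where the carbon came from. The resin, syringe, epoxy and platinum precursor could all supply it, but your buffer-only gels meet the same sources and show no clusters. Contamination would therefore have to occur specifically in the GFP gels, perhaps through altered porosity, and form buried, protein-sized pockets. That is much less likely than the protein itself supplying the carbon. Cap material should accompany platinum near the surface, while infiltrated epoxy should tend to follow connected pores, and you can check both in the same reconstructions.

The other issue is how literally to read the dimensions. Atom probe reconstruction was developed on metals and assumes a smooth tip with fairly uniform evaporation behaviour. Protein in hydrated silica meets that assumption poorly, because the phases evaporate at different fields, distorting ion trajectories. Errors of roughly a nanometre or two could change apparent shape and blur the interface. They are unlikely to turn scattered carbon into distinct clusters only in the protein-containing samples. GFP is a barrel about 2.5–3 nm wide and 4 nm long, so your sizes fit within that tolerance.

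I would conclude that GFP-derived material is entrapped within the silica as nanoscale inclusions, consistent with individual molecules or very small groups rather than large aggregates in the regions sampled. Coincident nitrogen-containing ions and roughly 1,200 carbons per cluster, after efficiency correction, would strengthen the single-molecule assignment. The fluorescence shows that some GFP remained folded before milling, but the clusters alone do not establish each molecule's conformation or its bonding to silica.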